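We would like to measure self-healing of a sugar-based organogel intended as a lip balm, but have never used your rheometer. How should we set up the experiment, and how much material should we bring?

Use a three-step oscillatory test: measure the intact gel, break it at high strain, then follow its recovery. Test both mild and severe breaking, since spreading a balm far exceeds 100% strain. A fibrillar gel can flow and heal at 100%, probably because much of its network survives, yet barely recover from several hundred percent.

Bring about 20 g per formulation, plus the base oil and a commercial balm for comparison. Each loading takes roughly 0.5 to 1 g, so this covers setup and triplicates.

- Use 25 mm roughened parallel plates with a 1 mm gap, since oily gels slip on smooth metal.
- Load the sample molten onto a warm plate, cool at a fixed rate such as 2 °C/min to 25 °C, and wait until the storage modulus (G′) levels off.
- On a separate loading, sweep from 0.01 to 1000% strain at 1 Hz to find the linear range and the point where the gel flows.
- Measure for 5 minutes within the linear range (often 0.05%), break for 1 minute at 100%, then return to low strain for 30 minutes. Run three cycles.
- Repeat on a fresh loading at severe strain (try 700%), watching for edge fracture or ejection, which mimic poor healing.
- Repeat both at 32 °C to represent the lips.

Report the percentage of the original G′ recovered at a fixed time for each strain, giving the severe test more weight. If remelting alters your product, bring discs cast just over 1 mm thick instead.

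Allow two to three days for setup and the first formulation, and send us the ingredients and melting temperature beforehand so we can plan the first run with you.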